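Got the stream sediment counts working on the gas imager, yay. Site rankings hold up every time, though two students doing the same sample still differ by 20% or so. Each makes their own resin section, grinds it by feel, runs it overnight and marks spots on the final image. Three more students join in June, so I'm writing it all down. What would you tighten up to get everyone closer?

I'd standardise spot marking first, then grinding. Have both students mark the same few images blind, since any disagreement there is purely scoring. Then use one ImageJ macro with a fixed threshold and minimum spot size.

For preparation, fix the sediment mass, size fraction and resin ratio. Dense radioactive grains settle, so grind to a measured depth with one sequence, say P600, P1200 and P2400. Finish below 100 µm thick, since air pockets in thicker sections can mimic weak grains. Check each spot's count rate over time: grains are steady, pockets typically rise then plateau, and dust discharges fade. Replace "overnight" with 16 hours, and report steady spots per square centimetre of exposed sediment.

Your 20% may already be near the sampling limit, though. Two sections averaging 50 spots have a 20% standard deviation on their difference by chance alone. Halving that takes about 200 spots each, so pool sections where precision matters.

Keep one reference section for the June students to run and score first.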